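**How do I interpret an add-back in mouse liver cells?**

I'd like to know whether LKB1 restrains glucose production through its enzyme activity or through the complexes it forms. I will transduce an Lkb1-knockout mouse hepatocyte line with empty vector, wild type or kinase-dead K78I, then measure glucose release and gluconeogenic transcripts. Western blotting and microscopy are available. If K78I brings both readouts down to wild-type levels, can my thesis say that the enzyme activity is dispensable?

That sentence could credit complex formation with work done by phosphorylation. K78I is reported to have about 10% of the normal activity left, and in other cells this remainder keeps gene expression closer to wild type than to the pattern seen with an inactive allele. It hasn't been established that hepatocytes behave the same way, so test it directly.

1. Make four lines: empty vector, wild type, K78I and D194A. D194A is your inactive control, and K78I is your partly active one. Lentivirus with an EF1a promoter at a multiplicity of infection below 1 is a workable setup.
2. Blot for LKB1 and use populations with matched protein levels. Otherwise a difference in amount could pass for a difference in activity.
3. Blot the four lines for phospho-SIK. On the same gel, run wild-type lysate diluted into knockout lysate, which shows how little signal you can detect.
4. Compare the mutants with empty vector. Extra phospho-SIK in K78I cells confirms residual activity. If you see none, keep D194A in the experiment, as weak activity can escape a blot. If D194A is poorly expressed or increases phospho-SIK, fix that before continuing.
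5. Measure glucose release and the transcripts in all four lines, and judge each readout on its own. K78I can fail at one function while supporting another. Interpret only the readouts that wild type rescues.
6. Wherever a mutant fails, check that it reaches its normal location and binds its partners, including STRAD and MO25, before attributing the failure to missing catalysis.

Then write each conclusion from the pattern. If neither mutant rescues, say that the function appears to need more activity than K78I provides. If K78I rescues and D194A does not, say that low activity appears sufficient. If both rescue, your thesis can say that the evidence supports enzyme activity being dispensable for that readout.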